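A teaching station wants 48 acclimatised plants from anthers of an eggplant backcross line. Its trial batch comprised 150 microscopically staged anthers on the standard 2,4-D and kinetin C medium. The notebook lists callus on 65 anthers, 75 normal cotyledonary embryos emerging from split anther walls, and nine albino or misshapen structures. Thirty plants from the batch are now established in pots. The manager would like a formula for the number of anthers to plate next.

Begin with what happens to a plated anther. It may do nothing, form callus, or release one or more embryos, and the outcome depends jointly on stage, genotype and medium. Let y be the mean number of normal embryos per plated anther under fixed conditions. Then N anthers are expected to give N × y embryos.

Each embryo must next germinate and survive transfer to soil. If a fraction s does so, the expected number of plants is P = N × y × s. Rearranging gives N = P/(y × s).

This expression is useful only when y is appreciably above zero. Some eggplant genotypes make nothing but callus on C medium despite correct staging, and raising N then achieves little. That is the occasion to test half-strength MS with 1.5% sucrose and 2 mg/L zeatin riboside. Here the notebook records 75 normal embryos on C, so the medium suits the line and the ordinary calculation applies.

First, estimate y. Callus and the nine defective structures stay out of the numerator, while every plated anther stays in the denominator. Thus y = 75/150 = 0.5.

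Second, estimate s from the same batch. Thirty plants from 75 embryos gives s = 0.4.

Third, convert the target into embryos. The station needs 48/0.4 = 120.

Fourth, convert embryos into anthers. It should plate 120/0.5 = 240, on C medium, using the same anther length and incubation as before. This is an expectation, so a modest surplus is sensible, particularly if the season or the age of the donors has changed.

Finally, P counts plants without establishing their origin. Discard growth from the cut filament, which is somatic, and measure ploidy by flow cytometry. A diploid may have doubled spontaneously or come from donor tissue, so test markers heterozygous in the donor and accept it as a doubled haploid if it retains under about 5% heterozygosity.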